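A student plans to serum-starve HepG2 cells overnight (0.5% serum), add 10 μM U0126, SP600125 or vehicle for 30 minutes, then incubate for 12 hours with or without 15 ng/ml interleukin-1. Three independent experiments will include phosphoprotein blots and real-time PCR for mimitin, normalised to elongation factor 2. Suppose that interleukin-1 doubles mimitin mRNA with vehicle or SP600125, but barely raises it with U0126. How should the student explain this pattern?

Let's start with what the PCR responds to: the amount of mimitin transcript relative to elongation factor 2 transcript at 12 hours. A twofold rise is about one cycle, so we should ask what else could make that cycle disappear with U0126.

Could we simply have poisoned the cells? They are starved and exposed to drug for over 12 hours, and dying cells induce genes poorly. But to abolish the response, toxicity would have to disable most of the cells that supply our RNA, since modest cell loss is normalised away. We would then expect rounding, detachment, poor RNA yields and trouble in the U0126-only wells too. HepG2 cells generally tolerate 10 μM U0126 for this long, with slower growth rather than widespread death, so this is an unlikely explanation.

Could the reference hide the induction? Elongation factor 2 mRNA would have to nearly double specifically when interleukin-1 and U0126 are combined. Any effect of the drug alone cancels when we compare each inhibitor with and without cytokine. Such a selective rise in an abundant housekeeping transcript is improbable, and it would show in the raw cycle values at equal RNA input.

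Now imagine that the ERK pathway played no part. We would expect the blots to show U0126 suppressing phospho-ERK while mimitin still doubled. Instead the induction disappears, and it survives another kinase inhibitor under the same starvation and handling.

So we explain the pattern as interleukin-1 raising mimitin mRNA largely through a route that requires MEK1/2–ERK1/2 activity, which U0126 blocks, while JNK appears dispensable. The planned blots should support this by showing reduced phospho-ERK with U0126 and reduced phospho-c-Jun with SP600125, the latter confirming that JNK really was inhibited. This is pharmacological evidence for ERK dependence, and it leaves open whether ERK acts on transcription or on mRNA stability.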